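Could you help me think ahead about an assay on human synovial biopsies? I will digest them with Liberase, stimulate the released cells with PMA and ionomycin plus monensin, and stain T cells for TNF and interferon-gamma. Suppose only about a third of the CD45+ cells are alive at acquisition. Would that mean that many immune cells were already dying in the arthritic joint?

Test what your preparation contributes before attributing any death to the joint. Divide a few biopsies into comparable pieces. Digest some and then stimulate, and stimulate the others intact and then digest. Run them on the same day with the same reagents, including unstimulated controls, and stain an aliquot straight after the initial digestion to see how much death precedes culture.

My reason comes from mouse dura, where immune viability is substantially better with intact stimulation than with stimulation in suspension. The order is a likely, unconfirmed explanation there, and for human synovium in Liberase it is only a risk worth checking. Your supposed reading alone could not separate death in the patient from death at the bench.

Combine cells from the culture medium with their digested piece, and use beads to count live T cells per milligram of starting tissue. A better percentage without extra live cells suggests that dead ones were just removed. Move to intact stimulation if it gives more live T cells with cytokine staining at least as good, and otherwise continue digesting first.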